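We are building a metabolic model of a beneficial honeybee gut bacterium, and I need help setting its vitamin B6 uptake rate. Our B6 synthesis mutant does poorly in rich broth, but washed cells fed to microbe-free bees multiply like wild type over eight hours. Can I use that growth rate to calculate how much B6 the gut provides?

Not yet, because that growth may involve no uptake. Cells retain reusable B6 cofactor from broth, and an amount insufficient there could sustain several doublings in bees.

Prepare both strains in defined medium with either ample B6 or a dose that restricts mutant yield while preserving viability. Feed each to bees with and without a titrated B6 supplement, and follow doublings for longer, starting after establishment.

If only the depleted mutant fails and supplementation rescues it, model gut supply as insufficient. Consider fitting uptake only if depleted cells sustain growth unsupplemented.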